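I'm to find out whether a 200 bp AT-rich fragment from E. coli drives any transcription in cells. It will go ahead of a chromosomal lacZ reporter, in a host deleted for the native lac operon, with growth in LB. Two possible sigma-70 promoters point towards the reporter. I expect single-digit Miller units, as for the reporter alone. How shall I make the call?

The host's own β-galactosidase would be the usual worry, but the deletion disposes of that.

What bothers me is reading a faint signal against a negative that comes from a different context. If that negative is active on its own account, I'll subtract too much. I remember that a control form of the immune protein MR1 is silent on a plate, yet can stimulate T cells at high doses with dendritic cells present. Nobody knows why, but background evidently needn't carry over between settings.

My obvious negative, the reporter alone, may enjoy read-through that the insert would interrupt. I can't predict that for this fragment, but if so, a real promoter could land exactly on the no-insert value and I'd write it off.

So such a reading counts as unresolved until I have the fragment's own background. I'll map the starts and change the −11 adenine to thymine in each −10 element, singly and together, keeping the junctions identical. Only the double mutant will serve as zero, since losing one promoter may free the other. I'll assay everything side by side and call activity if the intact fragment consistently beats that mutant.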